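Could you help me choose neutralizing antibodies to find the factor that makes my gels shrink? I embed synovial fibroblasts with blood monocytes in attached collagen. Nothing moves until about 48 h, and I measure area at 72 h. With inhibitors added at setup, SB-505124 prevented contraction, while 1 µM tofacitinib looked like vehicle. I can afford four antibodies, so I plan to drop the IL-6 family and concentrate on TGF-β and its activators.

Your tofacitinib went in two days before anything moved, so it cannot yet exclude JAK-activating cytokines. In such gels it can fail at setup yet largely block contraction when added a day later.

Before ordering, run donor-matched triplicates with vehicle, 1 µM at 0 h, and 1 µM at 24 h only, added into the existing medium. Make delayed drug versus vehicle at 72 h your main comparison. If contraction falls, keep IL-6 family candidates. If it does not, confirm phospho-STAT3 suppression and try neighboring times, since evidence for 24 h is limited.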